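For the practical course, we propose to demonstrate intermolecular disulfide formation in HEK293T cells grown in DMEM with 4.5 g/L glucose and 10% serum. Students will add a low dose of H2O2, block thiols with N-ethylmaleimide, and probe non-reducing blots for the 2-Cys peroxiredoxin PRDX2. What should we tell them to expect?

I paused over the routine growth conditions, because what cells have been consuming can shape a later test. Yeast's ADH2 promoter works well after growth on ethanol, yet poorly in minimal medium just after glucose runs out. Likewise, peroxide-induced p53 complexes barely appear unless HEK293T cells are grown and treated in low glucose, probably because removal otherwise keeps pace with formation.

That masking needs a target whose disulfides fail to accumulate. Yours is a 2-Cys peroxiredoxin, which reacts very rapidly with peroxide and readily forms them in high glucose.

Keep the medium as proposed. Have students sample within minutes and load treated and untreated lysates with and without reductant. They should expect more dimer after peroxide, collapsing to monomer on reduction.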